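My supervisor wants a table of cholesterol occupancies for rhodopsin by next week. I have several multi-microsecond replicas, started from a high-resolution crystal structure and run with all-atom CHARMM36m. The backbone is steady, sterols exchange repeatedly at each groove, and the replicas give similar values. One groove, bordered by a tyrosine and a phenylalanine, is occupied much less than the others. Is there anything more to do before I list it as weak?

You can list it as weak under your simulation conditions. The deciding detail is that your runs are all-atom.

An underoccupied groove beside aromatics deserves suspicion in Martini 2.2 with ElNeDyn. There, springs preserve the backbone while a coarse-grained ring can leave its packed position, project into the bilayer and change sterol binding. The remedy is to check it against atomistic data and hold it inward for the entire run if the movement proves artificial.

Your model has neither coarse-grained rings nor an elastic network. Side-chain packing and torsions are represented explicitly, and runs like yours are the reference used to judge those coarse-grained flips. If your tyrosine moves, that alone gives you no reason to restrain it, and doing so could remove real flexibility.

Build the table as you normally would. Apply one contact definition to all grooves, calculate the occupied fraction of equilibrated frames in each replica, and give the mean with its uncertainty across replicas. Include the membrane's cholesterol content and the number of binding events so readers can judge the sampling.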